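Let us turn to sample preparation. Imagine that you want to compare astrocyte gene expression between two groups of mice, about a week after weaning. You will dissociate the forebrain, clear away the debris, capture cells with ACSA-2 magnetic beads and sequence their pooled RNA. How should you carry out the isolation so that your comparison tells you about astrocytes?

Stain a pilot eluate from each group for O4 before you sequence anything. O4 marks oligodendroglia, and while the forebrain is myelinating, it can appear on roughly a third of your captured cells. Unequal contamination then masquerades as gene regulation.

Pulling those cells out with anti-O4 beads, then selecting astrocytes from what flows through, eliminates most of the signal. The size of both effects is poorly pinned down, and myelin transcripts may still turn up. So count live, nucleated, single O4-positive cells. If they are rare throughout, keep your protocol. If they are common or uneven, deplete.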